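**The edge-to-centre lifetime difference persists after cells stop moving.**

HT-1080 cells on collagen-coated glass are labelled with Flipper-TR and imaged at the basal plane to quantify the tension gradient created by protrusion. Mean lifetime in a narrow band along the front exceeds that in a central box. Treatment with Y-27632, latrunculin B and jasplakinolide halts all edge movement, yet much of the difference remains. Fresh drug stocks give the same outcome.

**Likely cause:** The band samples a 1–2 µm rim that survives actin arrest. It probably arises because the outline includes nonadherent membrane, which reads approximately 0.25 ns higher than membrane stuck to glass.

**Remedy:** Plot lifetime against distance from the edge. Omit the first 2–3 µm, adjusting to where untreated rear profiles level out, and fit a line onward to 10–12 µm. Use its slope as the gradient.

**Confirmation:** These distances are only estimates, so test them on both groups. Protruding fronts should decline steadily, whereas arrested cells should be flat across that window.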